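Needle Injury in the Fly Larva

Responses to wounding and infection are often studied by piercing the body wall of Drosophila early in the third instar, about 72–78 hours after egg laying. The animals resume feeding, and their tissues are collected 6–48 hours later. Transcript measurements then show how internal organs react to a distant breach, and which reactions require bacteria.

The liquid surrounding the larva strongly affects the outcome. Because the body is under pressure, a puncture made in saline regularly releases gut and fat body, even with a sharp instrument. Aqueous bacterial suspensions should be assumed to carry the same risk. Wounds are therefore made under mineral oil, which keeps the organs in place.

A pad of about eight parafilm sheets supports a 50 µL pool of oil. Larvae destined for infection are rinsed and briefly dipped in concentrated bacteria before entering it, and the adhering film supplies the inoculum. For Enterococcus faecalis, an OD600 of 10 in PBS is workable, while other species require a dose pilot. Sterile injury and unwounded groups enter clean oil directly.

A tungsten needle with a tip near 1 µm is inserted into the side of the seventh or eighth abdominal segment. Every group, wounded or not, then remains in oil on ice for ten minutes before transfer to fresh food. Chilling probably reduces contractions while sealing begins. Animals with exposed organs are discarded, and a melanized clot is required of every wounded larva sampled.

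Both controls belong at every time point, since sterile injury stimulates immune signaling and can mimic the effect of infection on fat body lipid metabolism transcripts. Infection is accordingly confirmed from bacterial 16S rRNA, normalized to a host transcript and compared with uninfected larvae, whose gut flora can contribute signal.

The case for oil is qualitative, its mechanism is untested, and the quantities are working values. Yield should be established by counting extrusions after the hold and survivors the next day. Frequent extrusion calls for checking oil coverage first and penetration depth second. A laboratory with a successful aqueous procedure should compare the media before switching. The benefit is not established for other stages, microinjection or injuries that spare the cuticle.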